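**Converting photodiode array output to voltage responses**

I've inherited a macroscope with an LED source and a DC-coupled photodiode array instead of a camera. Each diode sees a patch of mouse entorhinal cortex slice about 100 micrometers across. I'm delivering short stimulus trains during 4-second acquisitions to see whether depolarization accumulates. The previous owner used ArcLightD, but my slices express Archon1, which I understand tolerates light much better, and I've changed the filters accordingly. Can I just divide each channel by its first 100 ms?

Dividing by the opening samples is the standard shortcut, but it assumes a level baseline, and Archon1's light tolerance doesn't guarantee one here. That property was demonstrated in single cells under intense red laser light. Your LED excites the protein weakly, and each diode pools all the fluorescence in its patch, just as binned camera pixels would. You may well get less light and more fading than your predecessor did. A fall of several percent per acquisition could hide accumulating depolarization entirely.

Handle each channel this way, after removing its dark offset.

1. Above all, acquire blank runs at each slice position, with the same LED power and 4-second exposure but the stimulator off.
2. Quantify their decline before any filtering, using 100 × (F_start − F_end) / F_start. Keep the resting level and the absolute drop as well, because dimness alone can inflate a percentage.
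3. Put a slice with no indicator under each filter set you use. This estimates how much light and decline the background contributes. Autofluorescence is a likely suspect, though an unproven one.
4. Compute (train run − blank run) / resting fluorescence. An alternative is to subtract an exponential fitted only to response-free stretches. In that case, omit the whole train and a long interval afterward, because population responses decay with a time constant somewhat over a tenth of a second, or about double that for ArcLightD.
5. Correct a fresh blank run in exactly the same way and see whether it is level. Any slow buildup or undershoot no bigger than its residual is unconvincing.

None of this makes Archon1 insensitive. It can respond more strongly than ArcLightD while also drifting more, so score those properties separately. My estimate of the decline comes from scant evidence, and your wavelength and expression level could shift it. The blank runs will give you the figure for your instrument.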